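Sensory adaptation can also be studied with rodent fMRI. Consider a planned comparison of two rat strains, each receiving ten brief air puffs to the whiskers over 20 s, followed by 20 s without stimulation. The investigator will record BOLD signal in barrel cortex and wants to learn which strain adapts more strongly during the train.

In a linear model, successive undershoots accumulate and lower the plateau without adaptation. If rat responses add up similarly, ranking strains by decline could mislead. Locate the onset peak, plateau and post-train offset on the pooled timecourse, since human timings need not apply. Average each window per animal and compare strains using confidence intervals. Where offsets differ, first retest the plateau in offset-matched animals. Prefer adaptation as at least a partial explanation only if onsets are alike and the gap appears with comparable offsets, in the full sample or after matching.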